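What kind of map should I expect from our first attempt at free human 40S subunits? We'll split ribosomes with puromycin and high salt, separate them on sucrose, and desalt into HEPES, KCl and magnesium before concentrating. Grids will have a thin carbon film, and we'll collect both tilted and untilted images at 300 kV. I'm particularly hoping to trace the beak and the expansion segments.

Preferred orientation is what people generally warn about, and your tilted images should help to fill in missing views. I'd give more thought to taking half of a larger machine, removing the medium it was isolated in, and then exposing it to a membrane and a thin film of water. Something that looks like a mere nuisance for imaging may be what lets such a particle survive those contacts.

Desalting will leave your subunits without sucrose. Their partner, the human 60S, can clump and denature in that state, even over carbon. With a little sucrose it can give a 2 Å centre while its outer rRNA remains disordered. Surface damage is only a proposed explanation, and I can't say that the 40S behaves alike. I would suspect, however, that you'll get some aggregates and a map that is weakest in the very projections you want. Because the 40S head really does move, it would be easy to blame all of that on motion.

Before accepting any absence as biological, find out whether sucrose reverses it. Keep part of the pool off the desalting column, dilute it sixfold to 12% sucrose and 90–100 mM KCl, and concentrate it to about 2 µM. A tenfold dilution at the plunger then leaves 1.2%, a starting value from the 60S that you should bracket. Set this map beside the desalted one, using the same particle count and a 6 Å filter. If the beak or segments gain density, collect your main dataset with sucrose retained at both stages.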